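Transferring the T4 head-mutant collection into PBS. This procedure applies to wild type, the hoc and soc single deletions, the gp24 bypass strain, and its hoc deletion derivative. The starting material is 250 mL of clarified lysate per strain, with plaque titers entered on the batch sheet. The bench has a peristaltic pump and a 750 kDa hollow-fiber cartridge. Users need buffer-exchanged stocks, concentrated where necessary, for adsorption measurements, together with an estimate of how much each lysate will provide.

Use size exclusion for the strain lacking both gp24 and Hoc, and allow it onto the cartridge only after a successful pilot. It can lose infectivity there even at low pressure, so a single process with a single assumed yield is unsuitable for this collection.

1. Read each genotype as a whole. Hoc loss has little effect in heat and pH tests, which makes its importance in a bypass background easy to miss.
2. Load the double mutant onto PBS-equilibrated Sepharose 4B, elute by gravity, and keep the void-volume peak. Phage emerge ahead of small solutes without being pumped. Split the lysate to avoid overloading.
3. Check the diluted pool against the assay requirement, since adsorption measurements seldom need concentrated stock. If necessary, grow a higher-titer lysate. Test precipitation or mild centrifugal concentration on a small portion first, because either might also cause losses.
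4. Qualify each mutant for hollow fiber alongside wild type, saving most of the lysate in case it fails. Match the planned pressure, flow and passes through the pump. Keep an unpumped control in PBS for an equal time.
5. Plate the input, post-exchange sample, concentrate, permeate, rinse and control in replicate on one day, which limits assay variation.
6. Calculate each stage's recovery as (titer out × volume out)/(titer in × volume in). Totals are essential, since an unchanged titer after fivefold concentration means 80% is gone.
7. Trace any shortfall, because the remedies differ. Infectious permeate means leakage, an infectious rinse means holdup, and a weakened control implicates buffer or temperature. Suspect mechanical damage for the mutant-specific remainder.
8. Run full batches only when repeated pilots provide enough phage. Store bypass strains cool and near neutrality, and retiter before use because they may decline.

This guidance rests on little evidence. Hoc may brace the head, but an accompanying major capsid protein substitution could contribute. Lower shear and added magnesium are untested remedies, so evaluate them through steps 4 to 7.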